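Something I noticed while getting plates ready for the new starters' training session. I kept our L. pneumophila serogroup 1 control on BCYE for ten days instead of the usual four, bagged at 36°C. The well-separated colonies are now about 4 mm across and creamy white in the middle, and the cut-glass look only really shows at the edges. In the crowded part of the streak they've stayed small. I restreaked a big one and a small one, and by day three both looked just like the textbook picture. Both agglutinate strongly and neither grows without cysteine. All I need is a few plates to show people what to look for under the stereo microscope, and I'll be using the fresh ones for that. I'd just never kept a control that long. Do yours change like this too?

Yes, that is how L. pneumophila normally ages on BCYE. Well-separated colonies keep growing to 3 or 4 mm, and the centre turns creamy and opaque as it thickens, so the cut-glass texture only shows at the thin, younger edge. Crowded colonies stay small because they compete for nutrients. Your restreaks, latex and cysteine results all say the control is fine.

Three- to four-day plates are right for the session, and the texture shows best with the light coming in from the side at a low angle. If you still have the ten-day plate, put it beside them, sealed. Sample plates are read out to ten days, so it will help the new starters recognise an older colony too.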